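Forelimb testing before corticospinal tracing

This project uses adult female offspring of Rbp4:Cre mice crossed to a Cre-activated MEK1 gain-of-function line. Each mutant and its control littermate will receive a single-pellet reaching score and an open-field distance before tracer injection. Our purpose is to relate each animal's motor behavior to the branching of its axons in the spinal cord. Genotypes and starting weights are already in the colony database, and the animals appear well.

**Never put this cohort on daily rations.** The driver is also active in liver, which enlarges when MEK1 is switched on. Illness and death can occur even with restriction designed to preserve 90% of body weight. How often this happens, and why, is unknown.

1. Examine a few spare mutants and littermates at the testing age. Divide liver weight by body weight and assay liver DNA for recombination. Extra liver mass can make a wasting mouse seem to hold its weight.
2. Supply sucrose pellets in the cage for a week or more, then schedule two habituation days and two shaping days. Familiarity reduces the hunger needed for participation.
3. Withhold chow from both genotypes for just 2-4 hours before a single daily 5-minute session, and return it afterward. The short session keeps lightly fasted mice interested.
4. Pilot this in a few females, starting at 2 hours, because experience with the schedule is limited to males trained for five days. Move toward 4 hours only if healthy animals reach too seldom.
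5. Assess body condition every day, since weight alone can mislead. Suspend fasting and contact the veterinarian at any sign of illness. Necropsy any mouse that dies.
6. Include mice that make at least 20 reaches in shaping, and calculate successes divided by attempts. Compare attempts and exclusions by genotype and check that controls get better, so that poor motivation is not mistaken for poor skill.
7. Record a shorter open-field path as reduced spontaneous activity, with liver pathology as a plausible but untested cause. Control littermates have normal livers and cannot settle this.
8. Consult rotarod results and a second driver covering layer V, such as Nex:Cre, before relating distance to branching. Normal results weaken a cortical explanation without eliminating it. Assigning the effect to layer V takes a manipulation confined to the brain.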